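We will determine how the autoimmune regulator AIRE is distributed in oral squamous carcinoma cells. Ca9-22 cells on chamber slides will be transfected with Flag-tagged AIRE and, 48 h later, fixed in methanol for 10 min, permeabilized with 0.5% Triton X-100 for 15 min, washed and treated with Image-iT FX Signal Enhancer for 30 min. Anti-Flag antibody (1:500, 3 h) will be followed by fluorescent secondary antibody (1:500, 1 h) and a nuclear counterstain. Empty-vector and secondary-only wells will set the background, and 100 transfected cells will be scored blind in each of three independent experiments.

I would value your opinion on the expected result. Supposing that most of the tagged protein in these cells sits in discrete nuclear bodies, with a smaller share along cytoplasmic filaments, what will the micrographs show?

Following the protein from the living cell to the image, the first place it could go astray is fixation. Methanol removes lipids and precipitates proteins without crosslinking them, so freely soluble protein can be partly lost, and the Triton step can remove a little more. The pools you describe, however, are assembled into nuclear bodies or attached to filaments. Such structures generally precipitate in place, and methanol preserves microtubules and intermediate filaments well. To change the answer, it would have to strip out one of those pools or create convincing bodies from diffuse protein. Neither is likely here. Loss of a faint diffuse pool would mostly sharpen the contrast.

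Next, the antibody must reach what remains. Flag is a short linear epitope that tolerates methanol, and methanol followed by Triton opens the nucleus well. The signal enhancer reduces nonspecific dye binding and should not move fixed protein. Dense bodies might stain less efficiently at their centres, but this would understate their intensity without hiding them in a three-hour incubation.

Finally, the signal has to be recorded. Bodies concentrate fluorescence into small spots, whereas the smaller filament pool is spread thinly, so an exposure chosen for the nucleus may make filaments faint, particularly in weakly expressing cells. A second, longer exposure deals with that.

I would therefore expect the micrographs to show the distribution you suppose: bright, discrete dots within the counterstained nuclei of transfected cells, with weaker fibrous staining in the cytoplasm, most evident in stronger expressers. Untransfected neighbours and the empty-vector and secondary-only wells should show only background. The protocol is suitable as written for scoring this pattern of tagged AIRE.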